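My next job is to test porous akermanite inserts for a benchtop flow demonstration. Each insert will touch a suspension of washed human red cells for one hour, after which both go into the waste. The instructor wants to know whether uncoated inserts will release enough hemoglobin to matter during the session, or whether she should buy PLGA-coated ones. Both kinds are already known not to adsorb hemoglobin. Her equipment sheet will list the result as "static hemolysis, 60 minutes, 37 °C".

First I need to match the incubation to the question. Bare and PLGA-coated akermanite can leave red cells intact at one hour and still lyse a substantial share by 24 hours. A short test would mislead me if I were comparing implants or approving overnight contact. These cells are thrown away after an hour, though, and the sheet states the exposure. The standard one-hour test is the right one.

My steps will be as follows.

1. I will wash fresh human red cells and make one suspension in sterile isotonic buffer, so every tube starts with the same cell concentration.

2. I will weigh about 90 mg of each insert material into triplicate tubes and cover it with the same volume of suspension.

3. I will prepare untreated cells as the negative control and the same quantity of cells lysed in water as the positive control. Each material also gets blanks containing buffer without cells.

4. I will incubate everything at 37 °C for 60 minutes. If the negative control lyses appreciably, I will start again with fresher cells.

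5. I will pellet the cells, transfer the supernatant and spin it again to remove ceramic particles. Then I will note its pH.

6. I will subtract absorbance at 700 nm from absorbance at 541 nm, and then subtract the matching blank to obtain A.

7. I will calculate hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative), and give the mean and spread for each material.

By the usual convention, a value up to 2% is non-hemolytic and one above 5% is hemolytic. I will put both values on the sheet under its 60-minute heading. If both materials come in at 2% or less, I will tell her that this test gives her no reason to pay for the coating for a one-hour session.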